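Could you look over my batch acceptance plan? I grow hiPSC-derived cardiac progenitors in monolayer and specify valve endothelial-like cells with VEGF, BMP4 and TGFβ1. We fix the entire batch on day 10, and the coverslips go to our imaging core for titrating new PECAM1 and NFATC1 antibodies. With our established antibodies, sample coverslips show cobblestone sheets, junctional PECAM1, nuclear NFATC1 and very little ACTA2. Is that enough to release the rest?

Yes, release them on that staining. It would fall short if the cells had to live on as controls for endothelial-to-mesenchymal transition, because cultures specified with BMP4 and TGFβ1 can turn mesenchymal unprompted by day 16. Labs report mixed results on that, so anyone culturing onward should check untreated cells over time. Your whole batch is fixed on day 10, however, so the stain describes exactly the material the core will receive. Keep your recipe, confirm that a secondary-only coverslip is blank, and send your images along as a reference.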